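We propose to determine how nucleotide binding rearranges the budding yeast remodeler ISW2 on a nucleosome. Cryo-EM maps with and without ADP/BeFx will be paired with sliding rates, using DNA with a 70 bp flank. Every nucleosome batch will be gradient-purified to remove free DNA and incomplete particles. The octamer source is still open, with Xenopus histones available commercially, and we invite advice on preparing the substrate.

Reviewers often raise uneven assembly, but the gradient step addresses it.

My concern is that convenience could lead you to study an enzyme from one lineage on proteins from another. Where those proteins have diverged, the reaction may still run and be properly regulated, yet probably with the enzyme spending less time activated. Rates can then be too low, and structures can miss a transition.

Commercial octamers would put ISW2 in that position. The precedent is yeast INO80, which moves yeast nucleosomes around 45-fold faster than Xenopus ones. The latter hide its nucleotide-induced change despite supporting normal flank-length dependence. One remodeler is thin evidence, and ISW2 may be indifferent. If it behaves similarly, however, you could wrongly report that nucleotide binding leaves it unchanged.

Please treat histone species as a variable, and plan on yeast histones. For INO80, yeast H2A, H2B and H3 with Xenopus H4 suffice, which avoids making the troublesome yeast H4 in bulk. That exception needs validating for ISW2.

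Prepare small batches of all-yeast, all-Xenopus and hybrid nucleosomes on identical DNA. Measure single-turnover sliding with 10 nM nucleosomes, starting at 40 nM enzyme and confirming saturation. If the rise is too quick to sample, use 10°C or about 80 µM ATP for all three. The fitted rates should show whether species matters and whether the H4 substitution is tolerated. Collect both maps on the hybrid if it performs like the all-yeast batch, and otherwise scale up yeast H4.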